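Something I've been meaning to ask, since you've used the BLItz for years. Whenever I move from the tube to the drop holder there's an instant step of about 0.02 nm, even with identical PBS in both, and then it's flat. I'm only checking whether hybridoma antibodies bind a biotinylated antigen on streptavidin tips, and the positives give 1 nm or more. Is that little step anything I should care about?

No, you can ignore it. A small, instant step that then stays flat is a normal optical offset, because the tube and drop holder reflect light slightly differently. At 0.02 nm it is at most 2% of your positive signal, and real binding would build up as a curve.

If you want tidier traces, use the software's step correction or zero the trace just after the move. For the occasional weak clone, compare it with blank medium or an irrelevant antibody on an antigen-loaded tip, since culture supernatant can shift the signal more than the holder does. Otherwise, carry on screening as you are.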